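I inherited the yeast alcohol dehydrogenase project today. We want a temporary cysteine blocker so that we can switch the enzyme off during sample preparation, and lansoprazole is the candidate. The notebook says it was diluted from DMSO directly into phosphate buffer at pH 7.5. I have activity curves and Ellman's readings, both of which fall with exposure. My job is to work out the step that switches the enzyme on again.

My first thought is dithiothreitol (DTT), but that assumes the disulfide made by acid-activated drug, and I see no acid anywhere in this procedure. Unacidified drugs of this family can leave adducts that survive reduction, probably thioethers at benzimidazole C2. I may have no way back.

The evidence for that is narrow, so I need to test our enzyme. I'll put 5 mM DTT into separate aliquots at about 75%, 50% and 20% remaining activity, leaving another without DTT. The earliest addition should help separate a stable adduct from gradual damage. If the curves merely flatten, I have only quenched leftover lansoprazole.

I'll also repeat Ellman's assay in SDS before and after 15 minutes of reduction, first spinning, desalting and remeasuring protein. Recovery of thiols and activity would suggest a disulfide, while thiols alone would suggest lasting damage. If neither returns, I'll reduce denatured protein to check for a buried disulfide.

Acid-activated lansoprazole, used at the same final pH, belongs in a parallel tube. It is the likelier removable blocker.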